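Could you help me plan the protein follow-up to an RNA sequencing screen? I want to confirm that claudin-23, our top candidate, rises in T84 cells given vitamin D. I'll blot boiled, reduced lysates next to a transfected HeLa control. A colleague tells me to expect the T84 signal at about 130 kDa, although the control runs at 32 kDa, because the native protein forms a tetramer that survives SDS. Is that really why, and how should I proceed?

That explanation is only a possibility. Endogenous claudin-23 does run at about 130 kDa in boiled, reduced T84 lysates, but the cause is unknown, and aggregation or covalent modification could also account for it. Your HeLa control cannot tell you which T84 band to measure. Run two independent claudin-23 shRNA knockdowns and a non-silencing control, probe the uncut membrane, and image from roughly 15 to 250 kDa. Compare treated and untreated cells using the band that falls with both knockdowns. Report its apparent mass and your sample preparation, without calling it a tetramer.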